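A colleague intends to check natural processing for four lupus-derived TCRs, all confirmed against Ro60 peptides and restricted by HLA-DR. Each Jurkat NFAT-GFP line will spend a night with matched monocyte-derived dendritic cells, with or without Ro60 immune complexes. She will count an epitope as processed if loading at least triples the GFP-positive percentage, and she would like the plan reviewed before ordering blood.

Add monocytes or PBMCs from the same donor, with their own unloaded wells. A Ro60 reporter can fire strongly on dendritic cells that have received no antigen, and a high starting percentage may be impossible to triple. Her rule could then fail a well-processed epitope. This behavior is known for a DRB1*15:01-restricted TCR, but its frequency is unsettled, so she should check all four lines.

Each well needs 50,000 reporters and either 50,000 monocytes, 300,000 PBMCs or 50,000 dendritic cells. The immune complexes should stay, at a final 2 µg/mL Ro60 and 20 µg/mL patient IgG, as all three preparations present from them. Unrelated complexes and Ro60 with healthy IgG serve as loading controls. Anti-HLA-DR and its isotype, each at 10 µg/mL, belong in both loaded and unloaded conditions.

Lines with low dendritic cell baselines can be scored on those cells. Lines with high, blockable baselines should be retained and scored by a blockable rise over controls on a quiet presenter. For any line lacking one, she should defer the call and order another matched donor.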